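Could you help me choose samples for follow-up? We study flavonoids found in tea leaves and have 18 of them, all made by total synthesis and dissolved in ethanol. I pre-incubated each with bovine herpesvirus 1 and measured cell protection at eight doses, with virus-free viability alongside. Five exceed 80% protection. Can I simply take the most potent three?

Yes. Potency can mislead with alcoholic leaf extracts, where traces of chlorophyll-derived pheophorbide A may explain all the protection. There you would quantify it and subtract the effect predicted by its pure curve. Findings vary among labs, so check that in your assay if you ever screen leaves.

Your samples are synthetic, so they have no source of that pigment. Normalize to your infected and uninfected controls, exclude toxic doses and fit dose-response curves. Take the three with the lowest EC50 that protect well below their toxic concentrations, and confirm them independently.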